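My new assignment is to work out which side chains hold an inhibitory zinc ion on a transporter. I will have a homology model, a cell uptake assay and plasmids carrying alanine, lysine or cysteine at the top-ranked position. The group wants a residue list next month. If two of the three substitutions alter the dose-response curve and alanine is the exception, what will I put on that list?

Two out of three sounds persuasive, but I should give the alanine its due. Lysine and cysteine blunt zinc potency severalfold in the dopamine transporter in cultured cells, at a position that accepts alanine and is probably not a contact. My protein is untested, so I will assume it could fool me the same way. Invoking a replacement water or running a stable simulation would settle nothing.

I need sound curves first. That means checking surface expression and basal transport, then preincubating for 5 minutes in 0–10 mM zinc chloride, with wild type and a known-ligand mutant for comparison. I will subtract nonspecific uptake, scale to zero zinc and fit one or two components, reading high-affinity potency and depth separately.

Geometry matters more. Labs disagree in their results here, so I will look for an experimental structure containing zinc and measure the distance myself. Around 2–2.5 Å earns this residue a place. Short of that, I will mark it unassigned and spend the month questioning the model and screening other candidates for alanine substitutions that weaken high-affinity inhibition.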